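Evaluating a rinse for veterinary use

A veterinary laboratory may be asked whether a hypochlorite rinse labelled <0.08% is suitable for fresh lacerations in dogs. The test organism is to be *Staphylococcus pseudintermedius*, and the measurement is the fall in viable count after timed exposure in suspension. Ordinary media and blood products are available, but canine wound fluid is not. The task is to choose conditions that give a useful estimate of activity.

The customary choice is the EN 13727 clean or dirty load, and both misjudge this rinse. Compared with equally diluted acute exudate, low albumin inflates killing by roughly 3–5 log10. Albumin with erythrocytes gives too little killing, although its total protein is similar to exudate's.

Use peptone with low albumin instead. Suspend the organism in sterile broth containing casein peptone (15 g/L), soy peptone (5 g/L) and sodium chloride (5 g/L) at pH 7.2. Hold one part suspension with one part bovine serum albumin (3 g/L) for two minutes at room temperature. Add eight parts rinse, for final levels of 2 g/L peptone and 0.3 g/L albumin. Neutralize and count at 1, 5 and 15 minutes.

Is this certain to represent the canine case? It is not. What can be relied on is an approximate match to tenfold diluted acute exudate for *Staphylococcus aureus* and *Pseudomonas aeruginosa*. Applying it to another staphylococcus and to dogs is an extrapolation. State that in the report, and base the estimate on the peptone condition.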